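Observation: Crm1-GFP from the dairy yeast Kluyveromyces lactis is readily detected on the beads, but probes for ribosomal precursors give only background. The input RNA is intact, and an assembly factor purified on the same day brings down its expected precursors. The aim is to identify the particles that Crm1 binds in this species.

Suspect the buffer. In Saccharomyces, Tris/acetate/magnesium/Triton can preserve assembly factor associations while losing all of Crm1's pre-ribosomes, even those containing 35S.

Repeat binding and washing with this entire formulation: 15 mM Na2HPO4, 10 mM NaH2PO4 (pH 7.2), 150 mM NaCl, 2 mM EDTA, 50 mM NaF, 0.1 mM sodium vanadate, 0.2% NP-40 Alternative, and protease and RNase inhibitors. It retrieves Saccharomyces 35S, 27S and 20S without supplementary Ran.

Transfer to Kluyveromyces is unproven, so test both buffers on one extract. Distrust negative results until pre-40S and pre-60S cargoes exceed an untagged control.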